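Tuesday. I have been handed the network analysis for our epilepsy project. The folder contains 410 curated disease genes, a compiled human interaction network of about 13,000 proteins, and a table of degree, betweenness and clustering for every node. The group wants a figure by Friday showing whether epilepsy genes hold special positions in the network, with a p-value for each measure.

What should I compare them with? My list is full of ion transport and synaptic signalling genes, and those functions will have characteristic wiring whether or not a gene causes seizures. Random genes would mix that up with disease involvement. Switching to a systematic screen would only reduce study bias, and degree-matched genes would still have the wrong functions. I need non-disease sets that do the same jobs.

I'll take GO biological process annotations with ancestors, dropping electronic ones and anything inferred from physical interactions, lest I match on the network itself. I'll keep terms with at least 500 genes whose children each have fewer, shifting that threshold until I have several dozen. Unannotated genes leave the analysis. Epilepsy genes and related neurodevelopmental disease genes stay out of the pool.

Could I sample term by term? No, a gene picked for transport drags in its signalling and development labels too. So I'll start with a random pool set as large as my annotated list and score it by Σₜ(Dₜ − Sₜ)², the squared differences between disease and control gene counts, summed over terms. Then I'll propose replacing a random member with a random outsider from the pool, keeping the swap only when the score drops. I'll stop at zero or 100,000 proposals and check that the trace has flattened. I need 1,000 independent runs, plus unmatched draws from that pool.

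Before trusting them, I want scores far below the unmatched ones and the same mean number of terms per gene as my list. I must inspect overlap, since non-disease channel genes may be scarce and near-identical sets would make a poor null. Then I'll rerun with finer terms.

The figure will show disease quantiles against both controls over the interquartile range. Each quartile's p will be the fraction of sets at least as extreme. If a gap closes, function could explain it. If it stays, it goes beyond these annotations, though it proves no cause and study bias may remain. I can't predict which for a single disease.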